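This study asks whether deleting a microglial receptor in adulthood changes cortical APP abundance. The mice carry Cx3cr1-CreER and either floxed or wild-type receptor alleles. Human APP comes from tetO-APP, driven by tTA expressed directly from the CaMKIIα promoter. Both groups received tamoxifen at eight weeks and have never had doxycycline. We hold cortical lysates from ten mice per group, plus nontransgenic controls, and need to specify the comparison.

Compare the two groups by ordinary quantitative immunoblotting, treating each mouse as one observation. Balance genotypes across gels, blind the analyst, and keep signals within the linear range. Probe total APP with Y188 and divide each APP/GAPDH ratio by the nontransgenic mean on that gel. Confirm human APP with 6E10 and verify receptor deletion in microglia as usual.

Fit log fold expression to receptor genotype, with sex and gel as covariates. Report the ratio between groups and its 95% confidence interval, and plot every animal.

A separate expression pilot would matter if CreER had to unlock tTA through a converter allele. Such a chain can yield no APP even when the converter performs well with a reporter. In these mice, tTA comes straight from the CaMKIIα promoter, an established way to drive tetO-APP, and CreER serves only to delete the receptor. APP expression requires no recombination, so there is no converter to select or validate, and the analysis can proceed on the lysates in hand.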